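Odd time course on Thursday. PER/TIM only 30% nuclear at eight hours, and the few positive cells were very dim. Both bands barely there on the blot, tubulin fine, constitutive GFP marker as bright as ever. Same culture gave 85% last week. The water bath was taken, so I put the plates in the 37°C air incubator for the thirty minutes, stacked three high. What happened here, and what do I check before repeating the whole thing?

The cells almost certainly didn't get a proper heat shock. Air transfers heat much more slowly than water, and stacked plates insulate each other, so the medium probably spent little or none of those thirty minutes near 37°C. That would leave both heat-inducible proteins scarce while tubulin and constitutive GFP stayed normal, as you saw. The bright GFP also argues against poor transfection. I wouldn't read anything into the 30%, since such weak signal is hard to score and low protein levels may themselves delay entry.

To check, put the same volume of room-temperature water in three spare plates, stack them in that incubator, and follow the middle plate with a temperature probe for thirty minutes. If you know Thursday's stacking order, see whether the plate on the metal shelf gave the brightest cells, which would also fit.

Before the full time course, run a small induction using the same transfected culture if you have any left. Give one plate the usual thirty minutes in a water bath verified at 37°C, sealed and with its base in contact with the water, and leave another unshocked. Watch for air trapped under the plate. Return it to 25°C and compare fluorescence or blot at three to four hours. If expression is back, go ahead with the repeat. If it's still weak, look at whether either plasmid prep or the DNA mix changed, and retransfect with last week's stocks.

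Next time the bath is taken, use a tray of water prewarmed for several hours in the 37°C incubator, with the plates in a single layer. A quick look for fluorescence at three hours will tell you whether the rest of the day is worth committing.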